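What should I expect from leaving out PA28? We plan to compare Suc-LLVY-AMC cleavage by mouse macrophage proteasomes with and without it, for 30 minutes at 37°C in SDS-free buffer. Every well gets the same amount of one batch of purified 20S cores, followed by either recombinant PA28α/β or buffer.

You are reading one component's absence from an overall rate, which can fail if something else keeps the reaction going. In macrophage gradients, PA28 loss can leave the peak almost unchanged, possibly because 19S caps still activate the cores. LMP7 loss is also hard to read, as β5 replaces it and labs get conflicting results. Such experiments need blots for both proteins and a check against knockouts.

Masking, however, requires another activator or a substitute subunit. Your wells contain no 19S, and their cores are identical, so PA28 is the only variable. It strongly stimulates purified 20S. Expect much less cleavage without it, and run the comparison as planned, reading the difference as PA28 activation.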